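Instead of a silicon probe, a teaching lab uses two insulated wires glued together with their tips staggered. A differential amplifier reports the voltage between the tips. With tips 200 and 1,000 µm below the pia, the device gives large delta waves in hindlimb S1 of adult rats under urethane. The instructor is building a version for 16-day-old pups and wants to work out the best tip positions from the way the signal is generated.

Place the tips near 200 and 1,500–1,600 µm, lengthening the stagger for the pups.

Synaptic current entering cells creates a sink, which makes the nearby extracellular voltage V negative. That current exits elsewhere, creating a positive source. For uniform conductivity σ and depth z, net source density is −σ·d²V/dz², so the voltage profile follows the dominant currents.

Adults have strong middle-layer sinks, giving a reversal near 400 µm and maximal negativity in layer V. At days 14–16, layer thickness is similar but these sinks are immature. A layer VI sink dominates, with return currents above, and the reversal becomes a gradual transition around 750–900 µm, in layers IV–V.

The amplifier reports V(deep) − V(shallow), which is largest when the tips sit in strong fields of opposite sign. At 1,000 µm, V(deep) may be almost zero. Scaling down can put both tips in positive territory, where their signals partly cancel.

These targets are estimates from limited evidence. Before gluing, map several pups with a linear probe against a neck reference, and confirm opposite signs around the 0.5–3 Hz power trough.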